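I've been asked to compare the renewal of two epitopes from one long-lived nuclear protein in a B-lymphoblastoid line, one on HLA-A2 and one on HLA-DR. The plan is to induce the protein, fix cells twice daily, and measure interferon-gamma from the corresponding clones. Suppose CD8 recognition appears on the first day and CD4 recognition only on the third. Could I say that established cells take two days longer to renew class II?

I'd be using a system that is starting up to describe one that is already running. Those can differ greatly when a pathway feeds slowly from a stockpile, since at start-up the stockpile doesn't exist.

Class II presentation of stable nuclear proteins draws on accumulated antigen. My CD4 curve would therefore include the wait for that protein, which established cells already contain. I could report a later onset after induction, but calling it renewal would probably make class II look much slower than it is.

I need to remove the displayed epitopes and leave the protein supply in place. One treatment can do this for both classes in these cells, despite class II's reputation for tolerating acid: 20 minutes on ice in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1.

So I'll induce until recognition plateaus, allowing over a week, then strip, neutralise and wash. I'll check viability and make sure that both clones see almost nothing on immediately fixed cells. Then I'll reculture with expression still on and compare the two recoveries, each against unstripped cells fixed at matching times.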